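When does a blank result say more about the test than the sample?

In sparse neuronal labelling, a dilute driver vector switches on a fluorescent one. The dilution that suits the hippocampus leaves infected cerebellar Purkinje cells dark, probably because cell types differ in how readily the switch trips.

Clusters of the enzyme CaMKII are detected by spinning them down. A spin sufficient for the alpha form leaves most beta clusters suspended, probably because they are smaller or looser. Each borrowed setting makes a weaker response look absent.

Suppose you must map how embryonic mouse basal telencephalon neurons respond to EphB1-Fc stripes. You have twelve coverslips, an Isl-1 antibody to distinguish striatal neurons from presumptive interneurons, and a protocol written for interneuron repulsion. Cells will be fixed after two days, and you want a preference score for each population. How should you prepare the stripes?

Here too, one input must serve two responders.

| Part | Labelling | Spinning | Stripes |
|---|---|---|---|
| Input | Driver | Force | Coating |
| Readily seen | Hippocampus | Alpha | Interneuron repulsion |
| Easily missed | Purkinje cells | Beta | Striatal stopping |

A repelling dose can be too low to reveal stopping. At the customary 10 µg/mL, striatal neurons stay evenly spread and seem indifferent, whereas at 50 they accumulate and interneurons still keep away. The optimum is unknown.

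Prepare both 50 µg/mL preclustered with 80 µg/mL anti-human IgG and 10 µg/mL with 30. Give each an Fc-only control matched in molarity and antibody, making three coverslips per condition, and score the populations separately.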